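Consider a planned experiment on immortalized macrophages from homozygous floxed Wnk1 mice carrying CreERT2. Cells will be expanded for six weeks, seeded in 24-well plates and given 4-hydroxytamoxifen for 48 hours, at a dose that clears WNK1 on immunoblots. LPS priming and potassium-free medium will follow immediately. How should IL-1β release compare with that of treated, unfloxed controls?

Lengthy propagation of an engineered line raises the possibility that fitter variants will displace it. Bacteria deprived of a useful mutation can recover growth in this way, probably because compensating mutants spread during preculture. Similarly, Wnk1 nulls appear to be lost during cloning of immortalized macrophages unless NLRP3, ASC or caspase-1 is missing.

Selection, however, needs the burden to be present while the cells multiply. A floxed gene works until Cre excises it, so these cells spend all six weeks with WNK1, and are tested as soon as it is gone.

Expect more IL-1β from the deleted cells, since greater ion loss promotes NLRP3 activation. Expand, induce and assay on the proposed schedule.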